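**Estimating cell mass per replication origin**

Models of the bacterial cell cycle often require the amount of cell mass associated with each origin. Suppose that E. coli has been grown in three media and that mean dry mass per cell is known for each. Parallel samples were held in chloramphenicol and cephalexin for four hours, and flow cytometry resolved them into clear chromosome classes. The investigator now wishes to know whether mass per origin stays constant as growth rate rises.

The answer depends on the denominator. Chloramphenicol arrests translation promptly, but permits initiation for longer than rifampicin does. The additional rounds run to completion and leave clean peaks. An origin count inflated by a quarter, a plausible size, lowers mass per origin by a fifth. Because the inflation need not be equal across media, it could create or conceal a trend.

Repeat each exponential culture, measuring mass at the moment of adding rifampicin (300 µg/ml) with cephalexin (36 µg/ml). Allow about four hours, and accept only stable, resolved histograms. Then calculate:

mass per origin = mean cell mass / Σ n·f(n),

where f(n) is the proportion of cells with n chromosomes.

If division was blocked and forks finished, the existing data set upper bounds on origins, and hence lower bounds on mass per origin. They cannot establish constancy. Experience with this bias differs between laboratories, so measure it in each medium by splitting a culture between the two drugs, each with cephalexin, and comparing the means.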